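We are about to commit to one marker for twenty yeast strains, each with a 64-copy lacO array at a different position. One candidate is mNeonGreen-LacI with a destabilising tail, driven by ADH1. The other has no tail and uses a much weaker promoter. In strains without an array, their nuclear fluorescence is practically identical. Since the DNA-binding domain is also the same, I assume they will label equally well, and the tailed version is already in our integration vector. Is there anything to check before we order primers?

I would plan on the version without the tail. Your comparison shows equal free pools, but occupancy also depends on how quickly bound molecules disappear. They leave by dissociation, at rate koff, and by degradation, at rate kdeg, giving Kd,app = (koff + kdeg)/kon, where kon is the association rate constant. A weak promoter lowers supply without shortening time on DNA. The tail can shorten it considerably, because LacI otherwise stays so long.

Before building all twenty, put each candidate into one array strain. Image both with the same settings over a spread of expression, alongside unlabelled cells. For every nucleus, record the background-subtracted spot signal and the autofluorescence-corrected signal in a ring around it. Compare spots between constructs at matching ring values, then select the lowest expression that brings the stable version close to its plateau.

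A gap of around tenfold would be unsurprising below saturation, although it should shrink once both fill the array. That expectation comes from a single degron, which may also interfere with binding directly, so let your own ratio decide.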